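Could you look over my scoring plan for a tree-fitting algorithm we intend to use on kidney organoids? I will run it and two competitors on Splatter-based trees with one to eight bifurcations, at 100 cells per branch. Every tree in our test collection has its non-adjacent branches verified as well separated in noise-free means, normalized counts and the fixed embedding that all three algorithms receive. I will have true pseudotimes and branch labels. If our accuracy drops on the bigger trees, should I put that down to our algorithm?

Yes. Score every level and treat a decline as a limitation of the algorithm.

The time to hesitate is when simulated branches crowd together. In embeddings of Splatter trees made with largely default count settings, endpoints and branchpoints often sit near earlier segments. Monocle2 loses pseudotime accuracy as these short-circuits become more common, while diffusion-map methods hold up, and the ranking can change with the simulator. In that setting you would want a second simulator and, before discarding anything, a look at where the overlap enters.

Your branches are already verified as separate, both in expression space and in the very embedding the algorithms will use. There is no overlap to blame, so the ordinary analysis answers your question.

1. Give all three algorithms the same replicate trees and the same root information. Fix their settings, or the rules for choosing them, before looking at scores.

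2. Measure ordering by the rank correlation between inferred and true pseudotime. Measure branch assignment separately, for example with the adjusted Rand index against the true labels.

3. Plot both scores at every bifurcation count from one to eight, showing the spread across replicates. Keep the largest trees in the main figure, since they are valid tests of what you want to know.

4. Calculate the difference between your algorithm and each competitor on each tree. If they resolve a tree that yours gets wrong, the input plainly held enough information. If all three decline, report the limitation for all three.

5. Record crashes and timeouts as implementation failures, and show their frequency beside the accuracy scores so that failed runs do not vanish from the comparison.

You have no need to regenerate trees or stop at four bifurcations. Run the full range as planned, and report the level at which your algorithm starts to lose accuracy as its limit on this benchmark.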